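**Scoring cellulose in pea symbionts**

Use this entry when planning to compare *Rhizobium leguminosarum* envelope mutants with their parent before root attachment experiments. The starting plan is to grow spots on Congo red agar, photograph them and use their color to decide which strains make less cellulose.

1. Confirm comparable growth with and without each dye before scoring, since thin growth can mimic low production. Congo red disproportionately inhibits *Myxococcus xanthus* ΔmrtX, whose polysaccharide otherwise stains normally. Check for the same in rhizobia.
2. Stain with calcofluor white, starting at 50 µg/mL, for a reading independent of Congo red. It isn't proven gentler, so try less if growth suffers.
3. Compare ultraviolet fluorescence with the parent and a cellulose-negative control, which define bright and dim. Score only spots that grow normally.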